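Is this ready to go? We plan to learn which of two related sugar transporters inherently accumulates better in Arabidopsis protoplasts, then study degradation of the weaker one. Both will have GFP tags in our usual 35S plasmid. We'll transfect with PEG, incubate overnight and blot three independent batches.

Your ranking rests on one customary setting, and that tends to underrate whichever candidate is further from its optimum. Newborn mouse pituitary cells, for instance, hide their superior organoid formation when grown in medium tuned for adults. Your plasmid could similarly shortchange one transporter, leaving you studying degradation of a perfectly stable protein.

I'd add one comparison first. In mammalian cells, keeping the vector constant can still create a large gap between relatives that another backbone removes, possibly through the 5′ untranslated region. For plants that's a suspicion, so test both genes in a second plasmid differing in that region, with the same tags and start-codon context and two preparations each. Proceed to degradation if the gap appears in both.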